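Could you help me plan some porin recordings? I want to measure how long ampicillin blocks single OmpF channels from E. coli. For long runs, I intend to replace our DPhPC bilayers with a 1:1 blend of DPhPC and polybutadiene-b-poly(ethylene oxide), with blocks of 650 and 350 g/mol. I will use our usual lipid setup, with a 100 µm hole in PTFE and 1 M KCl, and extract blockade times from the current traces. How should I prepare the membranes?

Check which oil your lipid protocol puts on the aperture. Hexadecane/silicone oil works for pure DPhPC, but this blend leaks with it in 150 mM NaCl at pH 7.5, whereas 4% hexadecane alone gives a seal fit for single-pore recording. Whether that carries over to 1 M KCl is not established, so treat hexadecane alone as your first choice and confirm it.

Take a chamber and film free of silicone residue, as a precaution. Put one drop of 4% v/v hexadecane in pentane on the hole, wait about two minutes, and form the bilayer from the 1:1 w/w blend at 5 mg/mL in pentane. Before adding OmpF, measure the leak, using 10 pA at 100 mV as a rough ceiling. Check capacitance too, since an oil plug also passes little current.

Because your buffer differs, try both pretreatments on several clean films each. If hexadecane alone leaks, repeat with a new film and cleaned chamber beside a DPhPC control. If both seal, either will do. If only the mixture leaks, run all your ampicillin recordings with 4% hexadecane.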